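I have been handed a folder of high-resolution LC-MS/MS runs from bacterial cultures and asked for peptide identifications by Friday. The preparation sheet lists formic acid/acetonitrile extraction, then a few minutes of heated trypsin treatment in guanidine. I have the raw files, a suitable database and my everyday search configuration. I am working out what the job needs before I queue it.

With so little digestion time, long, partly cleaved peptides could be the majority. My usual two missed cleavages would hide them without any warning. I'll therefore begin with all fragmented precursors, convert them using M = z × (m/z − 1.0073), and see whether many top 3,000 Da. Then I'll allow five missed cleavages, stretching mass to roughly 6,000 Da and length and charge alongside. That could more than double my peptides, but these files must decide. I'll sweep upward from two at a constant 1% false discovery rate and stop where the gains level off.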